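**Blanks for tagged assemblies**

A hasty reader sees the energy sensor AMPK activated after gene silencing in fly neurons, and blames the lost gene. However, silencing RNAs with no target can do the same, possibly by occupying the silencing machinery. Untreated flies cannot expose this.

Similarly, dim antibody staining in long-term marrow cultures suggests particular blood lineages, although mast cells there retain even irrelevant antibodies. Leaving the antibodies out conceals that stickiness. Each control discards the material together with its specificity.

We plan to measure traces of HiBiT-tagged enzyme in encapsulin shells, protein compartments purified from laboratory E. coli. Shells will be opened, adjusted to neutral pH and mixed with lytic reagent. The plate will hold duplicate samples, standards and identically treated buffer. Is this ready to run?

Nothing on the plate represents the material without its distinguishing feature, so generic effects would look specific. Shell protein, like the silencing RNA or antibody, is present only in the test samples. Any light it causes would inflate enzyme loading.

Untagged MMLV/VSV-G particles give lytic HiBiT signal that particle-free blanks miss. Their mechanism is unproven, and for encapsulins this is only a suspicion, so add a check:

1. Prepare about three independent batches containing untagged enzyme.
2. Open them identically and match shell protein on a stained gel.
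3. Read them alongside the tagged shells and subtract their mean.
4. Quantify only a remainder exceeding three standard deviations of the untagged batches.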